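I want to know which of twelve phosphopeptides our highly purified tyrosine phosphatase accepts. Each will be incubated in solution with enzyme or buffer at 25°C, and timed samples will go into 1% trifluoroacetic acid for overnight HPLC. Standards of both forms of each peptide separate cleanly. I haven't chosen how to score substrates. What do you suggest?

You needn't fear reactions continuing in the autosampler, since the acid stops them. What catches my eye is the comparison of a protein with no protein, which can confuse the effects of its presence with those of its activity. On antibody-stained arrays, bound phosphatase could conceal a phosphate and so imitate its removal.

That confusion requires a readout that binding alone can change in the same way as catalysis. You will measure the dephosphorylated peptide itself, and binding cannot create that molecule. Buffer is a suitable blank, and masking controls would add nothing.

Score a peptide as a substrate when its product peak grows with time above the blank while its starting peak shrinks. To rank the positives, measure initial rates at concentrations spanning KM, fit the Michaelis–Menten equation, and compare kcat/KM.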